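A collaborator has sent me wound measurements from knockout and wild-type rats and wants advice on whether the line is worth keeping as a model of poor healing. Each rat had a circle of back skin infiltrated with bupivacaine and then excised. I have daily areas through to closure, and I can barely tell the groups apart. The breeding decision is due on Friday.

I can't reject this line yet. Bupivacaine at the wound can slow early closure for days and erase the normal animals' advantage, even with everyone dosed and final closure unchanged. The masking evidence is narrow and comes from mice, and other findings are mixed, so we must check in rats.

I'll recommend randomising both genotypes concurrently to saline or bupivacaine, with shared alternative analgesia agreed with the vet. We'll compare each rat's area under the baseline-normalised curve over days 0–5. If the drug slows wild types and narrows the genotype gap, it is hiding a phenotype.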